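Radioactive pyrophosphate ends up in ATP when an amino-acid-activating enzyme runs backwards, and a common screen counts that label. A working enzyme can nevertheless score zero, probably because it barely reverses. Trapping the forward product reveals its activity.

In mouse hunger neurons, an engineered Gs-coupled receptor can stimulate feeding for days while the activation marker c-fos stays flat, for unknown reasons. Another marker, phosphorylated CREB, does respond. Each failed test requires an additional event that real activity can omit.

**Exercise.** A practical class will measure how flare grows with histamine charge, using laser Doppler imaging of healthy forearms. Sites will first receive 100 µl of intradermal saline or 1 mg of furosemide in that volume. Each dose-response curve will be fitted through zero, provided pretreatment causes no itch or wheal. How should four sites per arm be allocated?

**Solution.** That zero rests on indirect signs. Like labelled ATP and c-fos, itch and wheal need something extra, here sensation and leakage. Blood flow can rise without them, possibly through direct action on vessels. Forcing the curves through zero would then exaggerate histamine's effect, especially after furosemide.

Saline alone gives about 3 cm² of flare, and 1 mg of furosemide can add 3–4 cm² with neither sign. Findings differ between laboratories, so have the class check. Allocate three sites per arm to histamine and one to injection alone. Scan each before injection and every minute afterwards, and use the measured injection-only areas, at matching times, as the curves' starting points.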